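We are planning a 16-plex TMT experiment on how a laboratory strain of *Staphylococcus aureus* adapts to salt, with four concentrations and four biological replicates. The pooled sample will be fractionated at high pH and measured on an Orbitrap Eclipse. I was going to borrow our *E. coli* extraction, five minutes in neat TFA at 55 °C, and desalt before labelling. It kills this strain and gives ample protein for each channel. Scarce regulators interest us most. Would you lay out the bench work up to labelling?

Settle lysis before spending any label, and plan on bead-beating. Your acid protocol can reduce *S. aureus* peptide identifications to roughly a third despite killing everything and releasing ample protein. Fractionation cannot restore proteins that never entered the digest.

Prepare samples as follows.

1. Resuspend about 2 OD units in 500 µL of 2% SDS and hold at 95 °C for 10 minutes. Divide bigger pellets.
2. Add 0.1 mm silica beads and beat three times for 45 seconds at 6.5 m/s, with 90-second rests.
3. Spin at 10,000 × g for 5 minutes and collect the supernatant.
4. Bind 20 µg of protein to 150 µg of magnetic SP3 beads in 70% ethanol. Wash three times with 80% ethanol and once with acetonitrile.
5. Reduce, alkylate and digest with 1:50 trypsin overnight at 37 °C, in a TMT-compatible buffer such as HEPES.
6. Confirm inactivation separately, as beating does not guarantee it.

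If you would still prefer TFA, qualify it first. The evidence for its deficit is narrow, and strain or growth phase could change the size.

1. From one culture, make three preparations as above and three with 50 µL of TFA for 5 minutes at 55 °C, neutralised with 450 µL of 2 M Tris base.
2. Run the digests individually and unlabelled, at equal peptide loads with identical acquisition. A pooled plex shares identifications across channels and would obscure the difference. Disable match-between-runs for the same reason.
3. Compare fully cleaved peptides, replicate variation and coverage (proteins with two or more peptides divided by protein-coding genes). Single runs often reach 35–55%, but choose TFA only if it keeps pace with the beaten samples.

Do not count on hotter acid as a rescue, because more than 2 minutes at 85 °C causes substantial hydrolysis. After any modification, an unspecific search should still show about 94% or more tryptic peptides.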